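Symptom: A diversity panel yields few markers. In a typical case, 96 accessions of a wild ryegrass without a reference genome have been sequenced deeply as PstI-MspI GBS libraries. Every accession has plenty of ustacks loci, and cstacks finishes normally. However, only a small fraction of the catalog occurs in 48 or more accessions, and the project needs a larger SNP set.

Likely cause: cstacks can drop the majority of shared tags without warning. Deep libraries are especially vulnerable, so further sequencing may make matters worse.

Fix: Replace the merging step.

1. Write all per-accession consensus sequences to one FASTQ, using uniform high quality scores and unique headers that identify the accession.
2. Feed this file to ustacks with `-m 1 -M 2 -N 4`. The depth of one is essential because each entry is already a locus. For low-diversity inbreeders, begin at `-M 1`.
3. Retain clusters representing at least 48 different accessions.
4. Search these against themselves with blastn and reduce each group with at least 98% identity to one tag. Leftover allelic copies attract reads separately and conceal SNPs.
5. Map trimmed reads with Bowtie 2 and genotype with GATK at roughly eight reads or more.

Verification: Almost every shared cstacks tag should reappear, and shared tags should climb to a plateau across increasing read subsamples. This remedy rests on limited experience with older releases, so the gain may be small on your installation.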